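Two people see a cue, and win if they press their buttons almost together. The game is supposed to measure coordination. Yet two players who ignore each other and simply race will often win, because fast reactions are naturally alike. A score can be earned without the ability it is named after.

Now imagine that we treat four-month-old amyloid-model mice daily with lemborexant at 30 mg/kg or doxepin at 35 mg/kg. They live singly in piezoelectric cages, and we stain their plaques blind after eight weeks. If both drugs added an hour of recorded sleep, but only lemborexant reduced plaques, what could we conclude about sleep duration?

Ask whether there is a second route to this score, because a group that takes it will be overrated. Our cages award sleep for keeping still and breathing evenly. A sedated, wakeful mouse can manage both, just as a racer manages a win. So the doxepin hour may be partly empty, and we might dismiss duration when it explains everything.

Piezo does overcount sleep more under doxepin, probably for that reason, and subtracting vehicle values won't remove an error that varies by drug. We can report only that plaques differed despite similar piezo estimates. To go further, record EEG and EMG under vehicle and both drugs, at these doses and the same dosing time. Only if total and NREM sleep match within tight confidence limits may you argue that duration alone is insufficient.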